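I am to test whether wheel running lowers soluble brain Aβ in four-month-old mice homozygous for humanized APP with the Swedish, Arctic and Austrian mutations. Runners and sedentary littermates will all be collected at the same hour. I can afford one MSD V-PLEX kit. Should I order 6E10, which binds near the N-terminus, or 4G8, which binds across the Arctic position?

Daily swings in Aβ would be the obvious concern, but the fixed collection time covers that. What bothers me more is that I am tempted to pick a whole assay from the location of one changed residue. An antibody may tolerate a change in its site, and the smallest amount it can measure also depends on background and on which forms of the target it can reach.

Here the map nudges me towards 6E10. With so little Aβ in young brain, and a decrease to look for, picking the less sensitive kit could leave my runners below the quantifiable range.

For this material, 4G8 is reportedly the more sensitive, despite the mutation in its epitope. The evidence is thin and the reason unknown, but it is my best starting point. I will order 4G8, begin with undiluted soluble extract, and check linearity and spike recovery for Aβ40 and Aβ42 separately. Since it may still under-read Arctic peptide, I will express the runners relative to their sedentary littermates.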